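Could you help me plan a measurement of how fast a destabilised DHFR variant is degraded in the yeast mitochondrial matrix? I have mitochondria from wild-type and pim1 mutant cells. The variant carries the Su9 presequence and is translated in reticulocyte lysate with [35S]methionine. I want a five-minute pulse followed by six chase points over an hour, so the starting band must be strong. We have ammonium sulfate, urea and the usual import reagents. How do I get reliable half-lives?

Your late time points depend on good loading, so use the precursor straight from its lysate. Precipitating it and dissolving it in 8 M urea looks like a way to speed entry, but can reduce import with strong presequences such as Su9. Loss of cytosolic targeting factors is the likely cause, although that is better supported for Oxa1.

1. Keep the translation undiluted until use, because precursor diluted without mitochondria may aggregate.
2. Warm mitochondria with intact Tom70, about 50 µg per sample, for ten minutes at 30°C in import buffer containing 2 mM ATP and 2 mM NADH.
3. Add lysate last and mix immediately. In a pilot, start at 1% by volume and titrate lysate and mitochondria until the imported signal plateaus.
4. After five minutes, dilute tenfold into ice-cold 0.6 M sorbitol, 20 mM HEPES-KOH, pH 7.4.
5. Remove external protein with 100 µg/ml proteinase K for 30 minutes on ice. Include a sample without membrane potential, since folded DHFR can withstand digestion.
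6. Because the evidence covers only a few DHFR fusions, include a denatured portion of the same translation in the pilot. Calculate efficiency as (protected mature signal ÷ total input precursor signal) × (precursor methionines ÷ mature methionines). Make the choice on absolute protected signal, which also counts precipitation losses, and use urea only if it wins.
7. If loading is poor, spin precursor diluted without mitochondria at 30,000g for 15 minutes and look for aggregates in the pellet.
8. For the chase, load both strains identically, stop the proteinase K with PMSF, wash, and resuspend in warm, energised buffer. Take a zero sample and your six later samples.
9. Divide each mature band by its zero value. If decay is exponential, fit ln(fraction remaining) = −kt and calculate the half-life as 0.693/k. Repeat with independent mitochondrial preparations.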